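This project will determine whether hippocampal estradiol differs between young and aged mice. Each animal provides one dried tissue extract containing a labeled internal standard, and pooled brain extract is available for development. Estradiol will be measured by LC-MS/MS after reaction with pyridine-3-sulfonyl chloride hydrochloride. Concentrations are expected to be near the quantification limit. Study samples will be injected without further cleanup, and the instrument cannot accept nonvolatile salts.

Most analysts would first replace carbonate buffer with DMAP. Although DMAP serves well with the activated aryl fluoride MPDNP-F, with our reagent it would probably sacrifice more than half the signal, which no internal standard can recover. We will use quinuclidine, which is expected to equal carbonate.

Dried extracts will receive the reagent and quinuclidine free base in acetonitrile. The base will cover the HCl released plus one extra equivalent for the hydrochloride. Beginning with the dansylation conditions of 60 °C and 15 minutes, we will vary time and base concentration in replicate spiked pools and select a point on the plateau.

Because supporting evidence is sparse and a plateau can occur at low yield, we will also derivatize equal spikes in carbonate, desalting both sets identically. Relative yield will be 100 × (area with quinuclidine)/(area with carbonate), with a target near 100%. We will use absolute areas, since internal standard ratios conceal losses.

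Before comparing age groups, we will divert early-eluting base, assess suppression by post-column infusion, and establish the quantification limit in brain matrix.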